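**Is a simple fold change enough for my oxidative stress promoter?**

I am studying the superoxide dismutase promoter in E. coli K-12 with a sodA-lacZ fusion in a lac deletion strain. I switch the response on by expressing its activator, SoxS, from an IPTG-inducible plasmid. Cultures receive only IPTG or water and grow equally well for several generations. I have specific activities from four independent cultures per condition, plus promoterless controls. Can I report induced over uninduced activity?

**Best answer:** A LacZ reading reflects how much enzyme the cells made and how much of it still works. When cultures receive oxidants, those chemicals can inactivate the enzyme or impair translation, masking induction unequally. Such comparisons call for mRNA measurements and tests of the reporter itself.

Your cultures receive only IPTG or water, neither of which oxidizes LacZ, so go ahead. Subtract the matching promoterless background, divide induced by uninduced specific activity for each replicate, and report the average fold change with its spread.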